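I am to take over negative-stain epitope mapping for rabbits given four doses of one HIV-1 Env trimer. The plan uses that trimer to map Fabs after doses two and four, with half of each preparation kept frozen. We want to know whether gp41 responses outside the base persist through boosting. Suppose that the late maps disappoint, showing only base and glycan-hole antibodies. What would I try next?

I would be following one part of a changing mixture through a single, fixed probe. If visibility depends on a binder's share of the total, it could fade from view simply because others had grown. That is probably how minor responses get missed, although I can't treat it as proven.

In my rabbits, boosting might expand strain-specific glycan-hole antibodies until the gp41 Fabs no longer register. I could end up telling the group that the response had died away while it was still in the serum.

So I would thaw the reserves and change the probe, since a heterologous trimer can show gp41 antibodies that the immunogen fails to display. I need a stable, native-like relative that conserves those sites and binds the sera in ELISA. I'll run every animal at both time points, using 15 µg trimer and 0.5–1 mg Fab overnight before size exclusion. Then I'll combine the two maps for each bleed before judging persistence. Any gp41 site still empty will get an epitope-mutant binding assay before I report it as undetected.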